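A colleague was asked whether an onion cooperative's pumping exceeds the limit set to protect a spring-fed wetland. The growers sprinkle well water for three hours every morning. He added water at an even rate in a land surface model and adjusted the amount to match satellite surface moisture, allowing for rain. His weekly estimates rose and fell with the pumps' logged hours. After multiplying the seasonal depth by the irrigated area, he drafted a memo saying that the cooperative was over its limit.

The memo should wait. Morning bursts can hold modeled soil wetter than equal water supplied evenly, and making up just 0.01 cm³/cm³ can take 20% more irrigation or beyond. His volume could therefore be roughly 50% too large, however well it tracks pump hours. He should refit with water restricted to the actual sprinkling times. Support for this effect is uneven, so he should also test both schedules against a simulated season of known morning irrigation. Only after checking those totals should he compare the revised volume with the limit.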